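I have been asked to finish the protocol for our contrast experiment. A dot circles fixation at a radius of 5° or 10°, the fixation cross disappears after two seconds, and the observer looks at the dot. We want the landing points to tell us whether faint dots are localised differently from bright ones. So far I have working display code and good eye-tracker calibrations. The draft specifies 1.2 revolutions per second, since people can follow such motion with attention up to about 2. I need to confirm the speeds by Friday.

My measure is a landing point, so I need to know when saccades fail, and they fail long before attention does. They land inside the orbit, even after two seconds of preview. The cause seems to involve saccade programming, so I could not call that shortfall perceived position.

I'll start with linear speed, v = 2πRf, for radius R in degrees and rate f in rev/s. The draft gives 38 and 75°/s. Gain, or amplitude over radius, is roughly 0.39 + 0.56 exp(−0.010v), so my outer saccades would fall about a third short. That is far too much.

How much can I accept? The decline is smooth, so I have to make a judgement, and I choose g = 0.85. Then v_max = −100 ln[(g − 0.39)/0.56], about 20°/s. Dividing by 2πR gives 0.64 rev/s at 5° and 0.32 at 10°. If we want one rate, it must be 0.32 or less.

These constants rest on few observers, and scaling by linear speed is not settled. I'll pilot stationary dots and speeds on both sides of each ceiling, blanking the dot at saccade onset to limit adaptation. I must disable any acceptance window around the orbit, or the short saccades will vanish from my data. Then I'll refit with observer random effects, test whether radius adds anything beyond v, and revise the ceilings.

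For each person, I'll inspect gain, fit peak velocity = a√amplitude to stationary trials, and look for moving trials below that curve.

Direction gets its own analysis. A lag of about 80 ms is my starting expectation, though that applies at 12° up to 0.5 rev/s, and people differ widely at higher rates. Directional standard deviation should be roughly √[6.5² + (360f × 0.087)²] degrees.

If we need faster dots, stepping the motion won't rescue us. I'll propose a perceptual report during fixation.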